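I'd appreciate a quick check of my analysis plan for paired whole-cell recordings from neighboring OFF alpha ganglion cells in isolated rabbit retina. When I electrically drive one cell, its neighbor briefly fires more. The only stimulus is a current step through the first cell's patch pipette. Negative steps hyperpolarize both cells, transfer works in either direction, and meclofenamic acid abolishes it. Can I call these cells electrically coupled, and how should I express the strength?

Yes, you can, and the standard coupling coefficient is the right measure.

Brief excitation is ambiguous when it follows a shock to the optic nerve. Such massed stimulation may change excitability, and the extra firing can persist with gap junctions blocked. Your current enters a single cell through its pipette, so that concern does not arise. Transfer of hyperpolarization in both directions, lost under the blocker, is the classic evidence for an electrical synapse.

1. Balance the bridge and apply negative steps long enough for both voltages to settle.

2. Average repeated sweeps, then measure each cell's steady voltage change from baseline.

3. Divide the neighbor's voltage change by that of the injected cell to obtain the coefficient.

4. Reverse the roles and report both values with the input resistances, since unequal resistances can make the coefficients differ.

5. Repeat the calculation on your drug sweeps and show the change for each pair.

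Present the neighbor's extra spikes as the functional consequence of that connection. Your existing recordings are enough to go ahead.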